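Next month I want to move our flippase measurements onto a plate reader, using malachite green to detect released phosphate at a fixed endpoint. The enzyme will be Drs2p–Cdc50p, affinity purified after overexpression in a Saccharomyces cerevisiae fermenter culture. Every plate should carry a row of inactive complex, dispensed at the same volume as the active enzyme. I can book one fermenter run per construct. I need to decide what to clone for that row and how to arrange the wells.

I should order primers for E342Q, because the choice of mutation decides whether that fermenter run gives me enough control protein. This change in the DGET dephosphorylation motif inactivates Drs2p while leaving the yield of both subunits at the wild-type level.

My reflex would have been D560N, which removes the phosphorylated aspartate. But when that version is overexpressed in yeast, very little Drs2p or Cdc50p comes through. Dispensing equal volumes would leave my control row with far less complex than the others, and changing the detection chemistry does nothing to fix that.

I'll put E342Q and Cdc50p on a single plasmid, copy the wild-type growth and purification conditions, and measure the protein before dispensing. Every reaction well gets phosphatidylserine. Each preparation gets one set of wells with PI4P and another without it.

I should expect some colour in the mutant wells from PI4P-independent hydrolysis, probably the work of a contaminating ATPase. Adding PI4P should produce no detectable increase there. I'll set up the plate analysis to report the rate with PI4P minus the rate without it for each preparation.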